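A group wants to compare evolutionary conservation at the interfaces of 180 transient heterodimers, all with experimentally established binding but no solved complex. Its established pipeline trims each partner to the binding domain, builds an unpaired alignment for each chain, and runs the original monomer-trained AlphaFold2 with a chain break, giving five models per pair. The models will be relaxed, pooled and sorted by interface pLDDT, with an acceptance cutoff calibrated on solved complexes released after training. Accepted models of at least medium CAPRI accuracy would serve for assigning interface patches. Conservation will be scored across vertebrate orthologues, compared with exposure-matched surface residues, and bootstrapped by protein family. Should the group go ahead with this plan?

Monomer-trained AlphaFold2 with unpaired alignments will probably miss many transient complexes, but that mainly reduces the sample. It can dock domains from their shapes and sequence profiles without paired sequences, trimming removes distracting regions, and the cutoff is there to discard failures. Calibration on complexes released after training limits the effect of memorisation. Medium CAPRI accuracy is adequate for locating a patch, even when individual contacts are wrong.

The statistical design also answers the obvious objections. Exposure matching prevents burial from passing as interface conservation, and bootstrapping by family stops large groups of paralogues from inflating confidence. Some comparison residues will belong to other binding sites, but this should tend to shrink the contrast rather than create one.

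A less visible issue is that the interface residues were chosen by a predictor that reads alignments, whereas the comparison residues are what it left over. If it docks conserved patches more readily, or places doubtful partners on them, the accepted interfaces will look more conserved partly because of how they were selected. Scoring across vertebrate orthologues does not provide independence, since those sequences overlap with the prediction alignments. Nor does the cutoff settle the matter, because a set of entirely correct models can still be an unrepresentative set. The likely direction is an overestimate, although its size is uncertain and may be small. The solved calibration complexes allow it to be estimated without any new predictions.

Those complexes can also answer an earlier question, which is whether a different score would recover more usable models at the same error rate. Medium accuracy is enough here, so the boundary that matters lies between approximate poses and wrong ones. General principles do not say which score draws it best. A small amount of experimental evidence on monomer-trained AlphaFold2 suggests that interface energy tends to do so better than interface pLDDT, whose strength is recognising very accurate models. Experience is mixed across laboratories, so the advantage needs confirming locally.

The group should go ahead with selection based on Rosetta cross-interface energy, calculated after relaxation restrained to the starting coordinates. Before fixing a cutoff, it should compare energy with interface pLDDT on the solved complexes, reverting to pLDDT if that separates acceptable models from wrong ones better. On the same set, it should compare the conservation contrast for all experimental interfaces with that for accepted predictions, and report any excess as likely selection bias.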